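A glance at the pellet would suggest that the beta form of the enzyme CaMKII cannot cluster. Yet the spin that collects alpha clusters simply leaves most beta clusters suspended, probably because they are smaller or looser. An ultracentrifuge brings them down.

Likewise, a dose of the drug CX-5461 that triggers a stress response in well-fed cancer cells can do nothing in cells denied glutamine. Nobody knows why, but tenfold more can restore the response. In both cases, a test tuned to a strong responder scores a weaker one as incapable.

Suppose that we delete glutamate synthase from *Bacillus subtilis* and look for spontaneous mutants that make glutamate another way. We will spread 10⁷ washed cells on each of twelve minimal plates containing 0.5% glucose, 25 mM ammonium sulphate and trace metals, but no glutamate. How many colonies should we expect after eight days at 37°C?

Expect few or none, even though a bypass is within reach. Like the spin and the dose, the ammonium level suits a strong performer, the native pathway. The substitute uses aspartase, a degradative enzyme running backwards, and is probably too inefficient at first to found a colony on that supply. Bare plates would suggest that the necessary mutations are vanishingly rare, although most successful mutants have lost a repressor, a commonplace event.

Whether this bypass turns up depends on offering far more substrate than usual. Pour glucose plates with 134 mM ammonium sulphate and 74 mM urea, a combination known to yield suppressors readily in this organism. Run them beside the standard recipe and each addition alone, keeping the same inoculum and waiting at least eight days. Do this before spreading more cells, and report any empty plates together with their ammonium concentration.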